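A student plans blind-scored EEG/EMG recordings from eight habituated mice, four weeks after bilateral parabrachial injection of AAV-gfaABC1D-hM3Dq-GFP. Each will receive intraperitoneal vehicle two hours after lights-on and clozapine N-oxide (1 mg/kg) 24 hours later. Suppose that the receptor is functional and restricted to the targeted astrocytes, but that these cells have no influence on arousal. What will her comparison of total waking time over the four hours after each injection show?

Imagine that she finds a convincing difference in waking, with clean recordings and normal vehicle sessions. Since we have stipulated that the receptor is confined to astrocytes that don't affect arousal, we need something else that distinguishes the two days.

The first candidate is the drug itself. Some clozapine N-oxide converts to clozapine, which enters the brain and acts on histamine, serotonin and muscarinic receptors. A vehicle injection cannot reveal that. To change our answer, though, it would have to shift waking by perhaps tens of minutes over four hours. At 1 mg/kg, the resulting clozapine exposure is low, and the mice are already sleeping through much of this period, leaving limited room for sedation. We might see subtle changes in REM sleep or bout structure, but a substantial change in total waking is unlikely. Giving the drug to mice lacking the receptor would test this directly.

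The second candidate is order, because vehicle always comes first. If the first injection were much more alarming, we would see less waking on the drug day. However, these mice are habituated, handling arousal occupies a small part of the window, and a brief sleep loss should be recovered well within 24 hours. Both injections also fall at the same circadian time.

We should therefore expect similar total waking after vehicle and clozapine N-oxide. Both recordings should show a short spell of wakefulness after the injection, followed by ordinary light-phase sleep, with no consistent difference across the eight mice.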